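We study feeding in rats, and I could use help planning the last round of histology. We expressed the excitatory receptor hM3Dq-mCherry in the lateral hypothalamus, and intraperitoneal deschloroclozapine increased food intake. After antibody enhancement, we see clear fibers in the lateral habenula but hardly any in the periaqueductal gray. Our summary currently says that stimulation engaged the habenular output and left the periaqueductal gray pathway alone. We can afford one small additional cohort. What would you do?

I would use that cohort to find out where the transduced neurons project. So far you have mapped a receptor fusion, which may be too scarce in some axons for even antibodies to reveal. Your ligand excites cell bodies, and the resulting spikes can travel down those axons regardless of their receptor content.

Repeat the original injection with an added vector for unfused GFP, using the same serotype and promoter. Keep the receptor dose, total volume, coordinates and expression time unchanged. Verify that the two labels mark largely the same hypothalamic cells. Then stain both in the habenula, periaqueductal gray and other likely targets, holding each channel's settings constant across regions.

Wherever GFP reveals axons beyond the mCherry territory, count that output as potentially stimulated. If both labels favor the habenula, you can describe preferential targeting. The evidence for such mismatches is slim and concerns hM4Di, so your construct may behave differently.

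For now, remove the claim that the periaqueductal gray pathway was left alone. Restoring it would take measurements of transmitter release there with and without ligand.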